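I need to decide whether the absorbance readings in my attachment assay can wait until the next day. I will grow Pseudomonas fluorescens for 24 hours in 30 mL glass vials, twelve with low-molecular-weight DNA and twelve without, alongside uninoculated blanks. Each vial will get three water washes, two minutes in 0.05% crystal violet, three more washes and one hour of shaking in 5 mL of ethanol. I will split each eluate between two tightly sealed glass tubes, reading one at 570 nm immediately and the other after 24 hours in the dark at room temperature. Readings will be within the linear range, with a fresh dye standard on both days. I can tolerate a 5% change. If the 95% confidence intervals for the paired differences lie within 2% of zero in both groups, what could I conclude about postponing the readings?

Ethanol evaporates readily, and losing a few percent of it overnight would concentrate the dye enough to use up much of my tolerance. Tight seals should make that loss small, just as darkness should limit fading. Some crystal violet could adsorb to the glass, although ethanol is the solvent I use to strip it from glass in the first place. More importantly, each of these processes would act on the stored tube, so the paired differences measure their combined effect directly.

Could a real change be hidden? A drift in the spectrophotometer might offset a change in the samples, but a fresh standard on each day would expose it, whereas a stored standard might have faded along with them. A saturated reading could stay constant while the concentration fell, but mine will be within the linear range. Attachment and washing will vary considerably between vials, yet both tubes in a pair come from one eluate, so that variation largely drops out.

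The DNA deserves a thought because it binds crystal violet. If some carried over into the ethanol and slowly precipitated with the dye, storage could affect one treatment more than the other and distort my comparison. That is why it matters that the intervals would be narrow in each group separately. DNA might also increase staining without increasing the number of attached cells, but that would affect the meaning of the assay equally on either day and has no bearing on when I read it.

With both intervals within 2% of zero, I would have positive evidence that any average change is smaller than my 5% limit. Even if the groups shifted to opposite extremes, their ratio would move by only about 4%. The evidence would cover eluates removed from the vials and stored sealed, in the dark, at room temperature for 24 hours, which is all I need. I would confidently postpone the readings to the next day under those conditions, with no further controls.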